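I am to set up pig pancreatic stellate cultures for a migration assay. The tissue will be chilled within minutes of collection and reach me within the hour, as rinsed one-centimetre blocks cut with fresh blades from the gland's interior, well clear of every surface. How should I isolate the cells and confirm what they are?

Self-digestion is the standard fear with pancreas, but prompt chilling and delivery cover that.

What gives me pause is identifying cells by buoyancy and stored retinoid, since any neighbour sharing those traits would be counted too. Preparations from whole mouse pancreas can pass the routine checks while about a third mesothelial. There I would measure Msln, Upk1b and GPM6A against SCA1 and Dpt, and select on SCA1 when sorting.

But mesothelium has to enter the digest first. It lines the outside of the organ, and my blocks include no outside. I'll use the ordinary collagenase digestion and density gradient, check retinoid and lipid droplets early, and test for epithelial and leukocyte carry-over as usual, with no added mesothelial step.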